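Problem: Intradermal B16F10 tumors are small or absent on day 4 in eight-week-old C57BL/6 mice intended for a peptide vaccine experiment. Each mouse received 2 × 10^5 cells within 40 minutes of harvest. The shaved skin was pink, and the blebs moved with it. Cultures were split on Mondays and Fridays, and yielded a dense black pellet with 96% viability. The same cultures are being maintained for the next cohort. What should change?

Replace those cultures with a fresh thaw, however viable they are. A black pellet suggests overgrown, dendritic cells, which establish tumors poorly yet pass trypan blue. Make the first split at 50–60% confluence, then let density set the schedule, since twice weekly can allow overgrowth. Passage three to five times, always before 80% confluence (about 6 × 10^6 cells per 10 cm dish), and require gray-to-white pellets throughout. Medium and subline also affect shade, so if sparse cultures remain dark, check color against tumor size before rejecting more batches.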